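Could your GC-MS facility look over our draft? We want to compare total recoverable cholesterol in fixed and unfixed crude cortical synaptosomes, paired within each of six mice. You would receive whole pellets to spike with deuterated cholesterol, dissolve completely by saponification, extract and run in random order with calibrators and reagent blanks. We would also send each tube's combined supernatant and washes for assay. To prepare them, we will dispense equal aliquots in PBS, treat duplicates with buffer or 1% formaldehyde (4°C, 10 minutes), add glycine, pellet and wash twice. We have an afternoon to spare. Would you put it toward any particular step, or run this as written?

The aliquots are dispensed before treatment and paired within each mouse, so both arms begin with the same cholesterol apart from pipetting error, which the duplicates estimate. Formaldehyde reacts mainly with protein amines and thiols. Cholesterol has neither, and ten cold minutes at 1% should cause little chemical loss.

If fixed pellets nevertheless gave a lower value, one explanation would be trapping in crosslinked protein, which a soluble internal standard would not fully mimic. Complete dissolution by saponification removes that matrix and lets native and deuterated cholesterol mix before extraction, after which the standard corrects for losses. Another explanation would be that fixation changes how particles sediment or survive washing, which could shift the pellet value in either direction. The combined supernatant and washes capture that material, so redistribution would appear as opposite changes in the two fractions with an unchanged sum. Fixation could also distort a protein assay used for normalization, but equal starting aliquots make that denominator unnecessary. Random run order, calibrators and blanks cover drift, response and reagent contamination.

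If the arms instead agreed, the concern would be that better pelleting had concealed poorer recovery from fixed material. The separate supernatant measurement would expose that too, because the totals would differ. Myelin and other membranes in a crude preparation contribute cholesterol, but they are shared within each pair and are part of the material being compared. Agreement would not show that cholesterol stays in place within membranes, but the stated quantity is total recoverable cholesterol. The interval around the six paired differences will show how large an effect remains plausible.

An afternoon spent testing extraction or pellet recovery would thus repeat what the design already handles, and its outcome would be unlikely to change any step. Run it as written.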